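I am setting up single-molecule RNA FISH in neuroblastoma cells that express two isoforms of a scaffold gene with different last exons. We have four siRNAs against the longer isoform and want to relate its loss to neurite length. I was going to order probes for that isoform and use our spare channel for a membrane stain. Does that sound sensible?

Give the spare channel to the shorter isoform. Although your siRNAs do not match it, each may reproducibly raise or lower it, typically less than the target changes. Evidence is limited, so check all four separately in three independent transfections.

Divide mean spots per cell by the non-targeting control value for each isoform, and report both levels and their ratio. Keep reagents that deplete the longer form absolutely and relative to the shorter. A neurite effect is most convincing when it persists whether the shorter form climbs or drops.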